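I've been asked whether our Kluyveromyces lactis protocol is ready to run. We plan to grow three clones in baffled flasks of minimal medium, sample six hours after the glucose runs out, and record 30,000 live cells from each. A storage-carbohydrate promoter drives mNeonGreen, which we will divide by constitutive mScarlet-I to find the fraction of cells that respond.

I'm relying on cells in metabolic upheaval to keep my reporters equally bright. If a condition affects signal production itself, I'll mistake that for regulation. DNA repair assays have this trouble: a drug can light up the reporter without the intended cut, possibly by breaking it, and so conceal its own inhibition of repair.

What could change brightness here? In Saccharomyces, glucose withdrawal leaves some cells strongly acidic, and mNeonGreen dims, probably through quenching, while mScarlet-I doesn't. Their similar quoted pKa values give no warning. I don't know that K. lactis behaves alike, but if so I'd count acidic cells as nonresponders.

So it isn't ready. I'll first take constitutive controls for both colours through glucose exhaustion. If green splits, two ratio peaks can't establish two promoter states. I'll then move the promoter onto mScarlet-I, retest it with a known stimulus, and divide red height by forward-scatter height in unbudded singlets, provided the red control tracks scatter and gives one peak that way.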